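Put beet pigment genes into a tobacco relative, and you would assume that the violet product is betanin, the beet pigment. Mass and colour agree. Yet unless you supply a sugar-attaching enzyme, expect mainly its isomer gomphrenin I, probably because a leaf enzyme puts glucose elsewhere. Properties that two molecules share cannot tell you which you have.

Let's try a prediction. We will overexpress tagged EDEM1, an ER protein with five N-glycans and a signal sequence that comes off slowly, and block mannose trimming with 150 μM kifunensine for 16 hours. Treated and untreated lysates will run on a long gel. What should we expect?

Our only evidence will be mobility, which different forms can share, and the form we anticipated will get all the credit. Mannose-rich EDEM1, heavier by 0.8–3.2 kDa, is our betanin. EDEM1 with its signal sequence attached, heavier by 2–4 kDa, could be our gomphrenin. Expect a small rise, then, whose sugar content is easily overstated.

What the analogy can't tell you is that some of this rise outlasts removal of the N-glycans. Mannose cannot be the whole explanation, though delayed cleavage remains a hypothesis. So add two adjacent lanes of denatured control and treated lysate, completely digested with PNGase F, and assign to glycans only the portion of the gap that closes.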